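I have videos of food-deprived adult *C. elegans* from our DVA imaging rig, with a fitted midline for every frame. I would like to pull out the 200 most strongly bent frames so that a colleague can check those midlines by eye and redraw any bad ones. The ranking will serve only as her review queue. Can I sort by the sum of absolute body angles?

Yes, that sum suits the job. It can mislead when you are asking whether posture responds to something: around DVA calcium peaks in food-deprived adults crawling forward, undulation rises and turning falls on average while the total stays nearly level. Your queue, however, depends only on overall curvature, and you will draw no conclusion about a response being absent. There is no need to separate the two patterns. Add the absolute angles in each frame, sort from largest to smallest, and send her the top 200 with their midlines overlaid.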